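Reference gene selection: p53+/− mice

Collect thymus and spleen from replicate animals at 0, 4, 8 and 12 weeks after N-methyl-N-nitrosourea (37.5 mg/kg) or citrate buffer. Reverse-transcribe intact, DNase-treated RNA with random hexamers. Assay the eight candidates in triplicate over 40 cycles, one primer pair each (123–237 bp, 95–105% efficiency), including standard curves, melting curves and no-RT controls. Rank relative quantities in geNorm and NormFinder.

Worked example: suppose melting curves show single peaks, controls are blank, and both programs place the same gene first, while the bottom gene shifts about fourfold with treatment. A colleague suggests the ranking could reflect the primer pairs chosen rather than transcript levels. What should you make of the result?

Consider what a primer pair would have to do to distort the ranking. Both programs assess how relative quantities vary across samples. A pair that consistently gives more or less signal, because of its amplicon length or position, applies the same factor to treated and control samples, and that factor cancels. To create a treatment effect, the pair would have to behave differently between the groups.

Efficiency differences can stretch or compress a real change, but the measured range limits this. A fourfold shift is about two cycles. At 95% efficiency, two cycles represent roughly 3.8-fold, and at 105%, roughly 4.2-fold. That error is only about 5%, even before correction with the standard curves. It could swap two nearly tied candidates, but it could not make a stable transcript appear to move fourfold.

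The other usual routes to a primer artefact are also covered. Single melting peaks argue against primer dimers or unrelated products contributing appreciable signal. DNase treatment and blank no-RT controls exclude meaningful amplification of genomic DNA, including processed pseudogenes. Intact RNA and random priming leave little room for amplicon position or this modest range of lengths to favour one group.

Agreement between geNorm and NormFinder is not itself a test of the primers, since both use the same measurements. It does show that first place holds under two different definitions of stability, while the assay controls support the measurements themselves. A second primer pair for every candidate is therefore unlikely to change the decision.

Read the ranking as reflecting real differences in transcript stability in these tissues over this time course. The bottom gene changes with treatment and should be rejected, because normalising to it would introduce a roughly fourfold error in the opposite direction. Use the top gene, with the primer pair tested, as the preferred reference.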